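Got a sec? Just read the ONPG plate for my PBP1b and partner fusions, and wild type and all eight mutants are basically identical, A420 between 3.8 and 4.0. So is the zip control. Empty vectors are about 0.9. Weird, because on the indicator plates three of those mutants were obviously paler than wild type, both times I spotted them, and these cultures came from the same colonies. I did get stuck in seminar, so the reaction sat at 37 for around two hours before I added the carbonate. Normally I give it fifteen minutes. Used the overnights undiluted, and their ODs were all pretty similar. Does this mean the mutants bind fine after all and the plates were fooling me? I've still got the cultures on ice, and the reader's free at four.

No, trust the plates for now. Your ONPG assay saturated: an A420 of 3.8 to 4.0 is the ceiling of most readers, and two hours with undiluted overnights lets even a weak interaction get there. That's why everything matches zip, and the long incubation would also push up the empty vectors.

Cultures kept on ice since this morning should be fine, so rerun them at four:

1. Resuspend them well, make 1:5 and 1:20 dilutions in Z buffer, and measure OD600 on a dilution that's in range. Include wild type, zip, empty vectors and a no-cell blank.
2. Permeabilize as usual, bring everything to temperature, and add ONPG with a multichannel so the wells start together.
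3. If the reader does kinetics, skip the carbonate and read A420 every minute or two for 30 to 45 minutes. Otherwise, set up duplicate plates and stop one at your usual fifteen minutes and the other at about forty, aiming for wild type between 0.5 and 1.0.
4. Divide the linear slope, or the blanked A420 per minute, by the amount of cells in the well. For endpoints, spin out the debris and read the supernatant, since cells scatter at 420 nm and probably contributed to that 0.9.
5. Check that the two dilutions agree after correction. If they do, you're in the linear range.

I wouldn't try rescuing today's plate by diluting it, because the strongest wells may have run out of ONPG, which would still flatten the differences.

I'd expect your three pale mutants to drop below wild type. If they still match it in the linear range, the difference may depend on growth on agar, so scrape fresh spots into buffer and assay those. For the figure, repeat with three independent colonies each, and blot the pale ones to make sure you're seeing weaker binding rather than less protein.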